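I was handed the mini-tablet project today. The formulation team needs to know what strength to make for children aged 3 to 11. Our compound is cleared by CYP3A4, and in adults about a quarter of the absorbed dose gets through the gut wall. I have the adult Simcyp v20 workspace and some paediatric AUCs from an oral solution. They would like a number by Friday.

My strength estimate will depend heavily on gut activity. If I understate it, I will overpredict exposure and make the tablets too weak. I can't just toggle liver profiles, because v20 attaches a maturing intestine to Salem and an age-independent one to Upreti.

I'll therefore type in the gut ontogeny myself, trying maturing, flat and Upreti curves with each liver option. I want predicted/observed AUC close to one without drifting with age. Using Upreti twice might work, but the evidence is narrow and labs disagree, so I'll test it on our solution data first.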